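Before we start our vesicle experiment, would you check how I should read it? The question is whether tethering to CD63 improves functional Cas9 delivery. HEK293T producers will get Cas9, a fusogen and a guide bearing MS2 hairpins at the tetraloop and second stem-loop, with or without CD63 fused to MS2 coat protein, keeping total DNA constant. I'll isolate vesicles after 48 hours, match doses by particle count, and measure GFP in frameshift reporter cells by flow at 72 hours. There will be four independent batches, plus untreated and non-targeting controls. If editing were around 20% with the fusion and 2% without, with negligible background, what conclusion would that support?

The MS2 hairpins modify the guide scaffold, so it is natural to ask whether they weaken Cas9 activity and make delivery look poor. The tetraloop and second stem-loop protrude from the Cas9 complex, however, and generally tolerate these insertions well. More decisively, both arms use the same tagged guide, so any intrinsic penalty is shared and would not create a tenfold gap. Reaching 20% editing would itself show that the guide works.

Your result would support the conclusion that tethering through the CD63–MS2 coat protein fusion improves functional Cas9 delivery, giving about ten times as many edited reporter cells at the same particle dose. Matching particle counts means that the gain does not come from simply adding more vesicles, and negligible signal in the untreated and non-targeting controls ties GFP to guide-directed editing. The 2% without the fusion is consistent with passive packaging, with the increase most likely reflecting recruitment of more Cas9–guide complexes into vesicles. Report the fold change and its spread across your four independent batches.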